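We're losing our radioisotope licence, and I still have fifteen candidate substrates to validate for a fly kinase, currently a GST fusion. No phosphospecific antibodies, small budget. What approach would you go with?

I'd use ATP-gamma-S labelling. The kinase thiophosphorylates its substrate, you alkylate with p-nitrobenzyl mesylate (PNBM), and one thiophosphate ester antibody detects all fifteen candidates by western blot.

- First check that your kinase accepts ATP-gamma-S, using a known substrate or autophosphorylation. If it is sluggish, try adding 1 to 2 mM manganese.
- Incubate 100 to 200 ng kinase with 1 to 2 µg substrate, 0.5 to 1 mM ATP-gamma-S and 10 mM magnesium for 30 to 60 minutes at 25 to 30 °C. Keep DTT low, as it consumes PNBM.
- Stop with 20 mM EDTA, add PNBM to 2.5 mM from a fresh DMSO stock, and leave for one to two hours at room temperature.
- Include kinase-dead, no-substrate and GST-only controls, watching for candidates that comigrate with the kinase.
- Retest hits with cleaved or His-tagged kinase beside equimolar fusion, including a known substrate. A GST fusion can sometimes phosphorylate proteins that the untagged kinase doesn't, which those controls won't reveal. If a candidate's signal disappears while the known substrate's holds, don't count it as validated.

If the kinase won't use the analogue, go to Phos-tag gels with ordinary ATP, starting at 25 to 50 µM Phos-tag. They are cheap and show the fraction modified, but need tuning for each protein and work less well for large ones. ADP-Glo is better for ranking rates with clean proteins, although contaminating ATPases also give signal. Save mass spectrometry for mapping sites on your best hits.

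If there is time before the licence ends, run one positive and one negative with both 32P and the new method as a benchmark.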